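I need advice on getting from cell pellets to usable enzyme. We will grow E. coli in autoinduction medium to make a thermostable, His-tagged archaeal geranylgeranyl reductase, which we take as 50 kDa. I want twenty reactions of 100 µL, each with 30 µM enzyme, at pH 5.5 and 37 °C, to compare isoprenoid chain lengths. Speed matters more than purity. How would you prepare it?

Choose the method by where the enzyme ends up, which in your case is a buffer quite unlike the lysate. Two preparations can look equally good in the tube they were made in and behave differently after transfer, because their histories and their contaminants differ.

Thermostability makes it tempting to cook away the host proteins at neutral pH. However, this reductase largely precipitates at pH 5.5 after that treatment, so you could reject chain lengths that it really accepts. The evidence is slight and the mechanism unresolved, but unheated, affinity-purified enzyme stays soluble, so use the tag even though you don't need the purity.

Your reactions require 3 mg. At roughly 0.15 mg per millilitre of optimised culture, that means 20 mL, so grow 30 mL for a margin. Lyse for an hour at 37 °C in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF. Clarify, bind to cobalt resin, and wash with neutral buffer. Elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4. Try one reaction first, checking for a protein pellet and for turnover of a known substrate, and leave the remaining stock neutral until you mix the others.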